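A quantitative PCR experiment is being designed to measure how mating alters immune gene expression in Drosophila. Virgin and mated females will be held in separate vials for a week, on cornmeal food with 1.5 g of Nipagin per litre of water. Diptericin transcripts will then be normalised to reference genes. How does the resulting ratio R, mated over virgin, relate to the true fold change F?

Let housing multiply expression by m in mated females and v in virgins. Then R = F × m/v. Reference genes correct for RNA input and leave m/v untouched.

At one facility, preserved food repeatedly acquires a mucous film when it houses virgin Drosophila females. Were such film to induce Diptericin here, v would exceed m, making R too small.

Examine both groups' food every day, and retain the recipe if it stays clean. Otherwise, try 3 g of Nipagin per litre of water beside the usual food, with equal solvent, and compare film and expression in both groups.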